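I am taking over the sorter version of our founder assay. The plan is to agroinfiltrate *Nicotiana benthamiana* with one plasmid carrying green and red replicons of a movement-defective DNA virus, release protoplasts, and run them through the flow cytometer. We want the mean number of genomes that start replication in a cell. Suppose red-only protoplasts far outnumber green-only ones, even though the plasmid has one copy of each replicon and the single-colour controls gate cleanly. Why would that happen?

I should estimate each colour's contribution from the data, without waiting for an explanation. Two replicons on one plasmid can supply very unequal shares of founders, and nobody knows why. The inserts might affect replication differently, but that alone would not explain why a pair that is skewed when linked can be nearly balanced on separate plasmids. The plasmid might instead supply intact replicons unequally. Both ideas are guesses, so I cannot count on swapping the order to help.

The consequence is clear whichever instrument does the counting. Unequal shares make double-positive cells rarer, so a 50:50 calculation gives only a lower bound and can be low by up to about half.

I need the green-only (G), red-only (R) and double-positive (B) gates, with doublets excluded. The green mean is ln(1 + B/R), and the red mean is ln(1 + B/G). This assumes independent Poisson founders and no spread, and its accuracy against a known founder number is not established. I will report the sum as my estimate, with the green mean divided by that sum as the green share.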